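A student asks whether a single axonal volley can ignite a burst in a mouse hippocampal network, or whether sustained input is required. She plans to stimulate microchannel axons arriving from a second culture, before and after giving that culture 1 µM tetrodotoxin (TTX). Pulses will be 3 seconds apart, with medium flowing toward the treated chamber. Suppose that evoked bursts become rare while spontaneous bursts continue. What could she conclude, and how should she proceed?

Model answer: The intervention is meant to remove one contribution to a response, but it is also capable of removing the trigger. When only location makes a treatment selective, imperfect containment can produce exactly the result that the hypothesis predicts.

She intends to remove upstream reverberation and keep the volley. However, TTX applied this way suppresses most evoked responses even with opposing flow, probably because it enters the channels and prevents the volley itself. Continuing spontaneous bursts show only that the receiving network works. She therefore cannot conclude that sustained input is required.

She should repeat the experiment with upstream synaptic blockade instead of TTX. CPP and CNQX, at 50 µM each, block NMDA and AMPA/kainate receptors, preventing reverberation while preserving the volley. With the receiving side 2 mm higher and the first 20 minutes discarded, she should count spikes in both chambers 10–300 ms after each pulse. The expected outcome, a downstream burst with no upstream one, would show that upstream reverberation is unnecessary.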